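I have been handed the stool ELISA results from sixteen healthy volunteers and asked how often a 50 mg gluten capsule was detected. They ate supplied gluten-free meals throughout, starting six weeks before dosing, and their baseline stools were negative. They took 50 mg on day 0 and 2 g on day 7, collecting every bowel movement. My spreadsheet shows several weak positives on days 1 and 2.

These readings arise because some gluten peptides resist digestion and pass into stool. After gram amounts, they can reappear a week or more later, even following negative days, and resemble a fresh small dose. I would worry about that if the 2 g had come shortly before the 50 mg. Here the small capsule came first, six weeks after any ordinary meals, so no earlier dose competes for these positives. I will credit them to the 50 mg and report the proportion of volunteers positive within three days.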